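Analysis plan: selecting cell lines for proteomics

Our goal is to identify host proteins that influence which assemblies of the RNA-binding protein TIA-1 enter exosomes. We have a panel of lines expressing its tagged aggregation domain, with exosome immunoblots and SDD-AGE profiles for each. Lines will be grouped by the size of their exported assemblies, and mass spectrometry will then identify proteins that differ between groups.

Grouping will rest on cross-linked oligomer patterns, because SDD-AGE could merge lines whose small assemblies differ. Exosomes matched for TIA-1 in PBS will receive 0.005% glutaraldehyde for 15 minutes at 37°C ahead of any detergent. Tris quenching, SDS-PAGE, and immunoblotting will follow.

A soluble-only line will provide control exosomes and lysate. Since such exosomes can smear while their lysate remains monomeric, diffuse signal alone will never count as aggregation. As experience across proteins is limited, we will titrate the dose against that lysate and require groupings to hold across independent harvests.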